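Dear colleague,

When two functions rest on the same part, a change aimed at one often disturbs both.

Structural biologists put helix-breaking prolines into a herpes surface protein to keep it from collapsing before imaging. They also lose the closed shape they wanted to see, probably because the closed and collapsed shapes need the same straight helix.

Cell biologists use a double mutation to stop the protein TKS5 binding lipids. It then leaves its vesicles, so lipids look essential. Yet most of that loss comes from a broken association with a protein partner. Both tools do more than their labels say, which brings me to your plan.

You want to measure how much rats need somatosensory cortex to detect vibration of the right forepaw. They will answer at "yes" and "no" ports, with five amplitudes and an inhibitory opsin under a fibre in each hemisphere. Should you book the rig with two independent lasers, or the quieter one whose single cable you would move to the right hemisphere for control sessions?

Your light is also meant to remove just one thing, and anything else it disturbs will be counted as that thing. Paw sensation corresponds to lipid binding, and the overlooked partner is probably the balance between competing circuits on the two sides. In mouse whisker detection, silencing opposite the stimulus can push answers toward "no", while same-side silencing pushes toward "yes". If rats do likewise, your control would enlarge the apparent deficit. Even the mouse reports are mixed, so this is a suspicion to test.

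Take the two lasers. A mutation can be made smaller, but a balance calls for treating both sides. Interleave left, right, bilateral and laser-off trials, with equal light per site and blank stimuli in every condition. Look for opposite unilateral shifts in false alarms that vanish bilaterally. If they do vanish, take the remaining bilateral loss of sensitivity as your sensory estimate, however small it is.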